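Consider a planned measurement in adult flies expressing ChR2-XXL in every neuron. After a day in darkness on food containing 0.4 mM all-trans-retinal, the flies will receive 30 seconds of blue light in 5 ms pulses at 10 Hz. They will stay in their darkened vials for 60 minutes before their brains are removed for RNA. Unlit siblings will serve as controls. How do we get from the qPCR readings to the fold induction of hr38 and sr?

Firing triggers transcription, and mRNA accumulates, so the readings first depend on when we collect. An hour is too early for dissected adult brains in high KCl, which need 90 minutes for a fuller response. Here light fires the neurons in living flies, and 60 minutes works.

Let T be the amount of target mRNA at harvest and R the amount of a stable reference transcript. Extraction and reverse transcription recover a fraction f of each. With doubling at every PCR cycle, the target reaches the detection threshold Q when

f × T × 2^Ct(target) = Q.

The reference obeys the same relation. Dividing one equation by the other cancels f, leaving T/R proportional to 2^(−ΔCt), where ΔCt = Ct(target) − Ct(reference).

Dividing the lit sample's ratio by the unlit sample's ratio removes the proportionality constant, so

fold induction = 2^[ΔCt(unlit) − ΔCt(lit)].

Expect roughly a hundredfold for hr38, or six to seven cycles, and tenfold for sr, or a little over three. Collect at the planned 60 minutes and apply this formula to each gene.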